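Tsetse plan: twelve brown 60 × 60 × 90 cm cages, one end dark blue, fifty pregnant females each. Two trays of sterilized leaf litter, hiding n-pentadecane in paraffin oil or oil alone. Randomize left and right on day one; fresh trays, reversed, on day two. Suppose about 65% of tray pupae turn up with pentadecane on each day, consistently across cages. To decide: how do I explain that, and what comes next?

The best explanation is that females prefer to give birth in the pentadecane tray, by nearly two to one. Tsetse are drawn to dark blue, so that wall could favour one position, but the treatments swap places. A tray winning 65% through position alone would fall to about 35% after reversal. Instead, the preference follows the compound on both days and across cages, and fresh trays prevent carryover from earlier larvae.

Next, estimate the preference and its confidence interval with a binomial model that treats cages as the replicates. Then run a dose series, and take the best dose into a larger enclosure to see whether it draws females from farther away.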